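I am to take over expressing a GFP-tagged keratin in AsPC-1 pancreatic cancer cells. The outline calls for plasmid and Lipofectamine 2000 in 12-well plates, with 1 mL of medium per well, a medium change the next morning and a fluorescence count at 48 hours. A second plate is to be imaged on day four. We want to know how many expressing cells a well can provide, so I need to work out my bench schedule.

The outline does nothing to keep the cells alive. Plasmid lipofection can wipe out over half of a sensitive cancer culture within two days, with much of the killing done by caspase-dependent apoptosis. I could overlook that entirely by examining only what stays on the plastic. The pan-caspase inhibitor Q-VD-OPh is known to help in AsPC-1, and we only want to see filaments in living cells, with no question about caspases, so I'll use it from the outset.

First, I'll dissolve it at 50 mM in DMSO. The volume to add is final concentration times well volume divided by stock concentration: 100 µM × 1,000 µL ÷ 50,000 µM = 2 µL. That leaves 0.2% DMSO in the well.

Second, I'll set aside untransfected controls, plus transfected controls that get 2 µL of plain DMSO.

Third, I'll mix the inhibitor into the growth medium, wait 20 minutes and add the complexes.

Fourth, I'll make up the next morning's medium with 100 µM inhibitor too, and with matching DMSO for the solvent controls. Protection needs to continue for the whole 48 hours.

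Fifth, at readout I'll save each well's medium, detach the remaining cells and combine the two before measuring dye exclusion and GFP. My answer is the total count multiplied by the viable fraction and then by the green fraction of those viable cells.

Sixth, I'll wash the imaging plate twice at 48 hours and return it to ordinary medium. The benefit lasts through at least day four, which covers our session.

I won't promise a particular gain, since the roughly threefold rise in expressing fraction by microscopy belongs to HeLa under one set of conditions. Nor will I describe a rise as improved delivery, because survival alone might explain it. Both plates go on the schedule with Q-VD-OPh added 20 minutes ahead of the DNA.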